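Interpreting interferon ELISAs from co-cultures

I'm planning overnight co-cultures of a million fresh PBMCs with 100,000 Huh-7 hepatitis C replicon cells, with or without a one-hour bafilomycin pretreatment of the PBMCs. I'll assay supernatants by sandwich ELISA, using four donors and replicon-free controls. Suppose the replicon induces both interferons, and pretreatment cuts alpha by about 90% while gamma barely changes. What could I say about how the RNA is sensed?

Bafilomycin blocks the proton pump that acidifies endosomes, which TLR7 and TLR8 need in order to signal, while cytosolic RNA sensors don't directly require it. The obvious worry is that it has simply poisoned your PBMCs or stopped secretion. To explain a 90% loss of alpha, though, that damage would have to be severe, and gamma should fall too. Preserved gamma in the same supernatants argues strongly against it. The two cytokines probably come from different cells, so selective loss of plasmacytoid dendritic cells remains possible, but it is less likely than the drug's expected action on their endosomes.

Carry-over onto the Huh-7 cells could also alter how much RNA they deliver. Washing the PBMCs after pretreatment should keep that small, and the intact gamma response suggests that the targets are still stimulatory.

You could reasonably say that the replicon-induced alpha response depends largely on endosomal acidification, consistent with sensing of transferred viral RNA by TLR7 in plasmacytoid dendritic cells. Gamma, probably from NK cells, comes through a route that is largely insensitive to this pretreatment and doesn't need the full alpha response. That doesn't establish cytosolic RNA sensing for gamma, since NK cells could be responding to target-cell ligands or monocyte cytokines. Bafilomycin also can't identify the receptor, so to name TLR7 and the producing cell outright, you would add a TLR7 antagonist and deplete the plasmacytoid cells.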